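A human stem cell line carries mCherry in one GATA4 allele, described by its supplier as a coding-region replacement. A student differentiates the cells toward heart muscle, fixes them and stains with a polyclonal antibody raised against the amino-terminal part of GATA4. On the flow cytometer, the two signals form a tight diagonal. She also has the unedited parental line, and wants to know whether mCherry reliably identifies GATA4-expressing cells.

Calling the reporter faithful now could mistake two measurements of one molecule for independent agreement.

Question 1: How could an unfaithful reporter give this diagonal?

Answer: The edit may have left an in-frame GATA4 fragment on mCherry. If the antibody binds it, both signals rise together even without native GATA4.

Question 2: How can she find out?

Answer: She should compare confocal sections of both lines, looking for cytoplasmic staining that follows mCherry and raising the gain for faint nuclei. She should sequence from the 5′ untranslated region into mCherry and compare the translation with the immunogen. Any fusion should be expressed and stained in GATA4-negative cells, beside plain mCherry.

Question 3: What should she do if the antibody binds it?

Answer: She should set the diagonal aside and pair cardiac troponin T with GATA4 in parental cells, and with mCherry in edited cells. She then compares double-positives as fractions of each stained population, on matched days spanning a change in GATA4 expression. Agreement supports similar populations without proving a match in each cell.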